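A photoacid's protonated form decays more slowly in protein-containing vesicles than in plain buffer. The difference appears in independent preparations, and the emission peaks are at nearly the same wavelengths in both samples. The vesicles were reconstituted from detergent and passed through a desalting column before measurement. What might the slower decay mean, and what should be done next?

The slower decay most likely means that some dye sits against the membrane or protein, where proton transfer to water is slower. Even a dye as hydrophilic as pyranine can transfer its proton markedly more slowly when trapped in plain phosphatidylcholine vesicles. Unchanged peaks don't exclude this, since kinetics can change with little spectral shift. Residual detergent or a different internal pH or buffer concentration could also contribute, so it isn't yet evidence of a protein effect.

Next, measure protein-free vesicles taken through the same reconstitution and column. Do this soon after desalting, because outside dye hides the slowdown. If they match buffer even after a second column, the protein is implicated, so vary its loading. If they are also slow, use them as your baseline, and compare detergent-free extruded vesicles to separate lipid from detergent effects.

Collapse any pH gradient with nigericin and valinomycin in potassium buffer, and check for bound dye by anisotropy. Record the deprotonated band too, since a correspondingly slower rise supports slower proton transfer.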